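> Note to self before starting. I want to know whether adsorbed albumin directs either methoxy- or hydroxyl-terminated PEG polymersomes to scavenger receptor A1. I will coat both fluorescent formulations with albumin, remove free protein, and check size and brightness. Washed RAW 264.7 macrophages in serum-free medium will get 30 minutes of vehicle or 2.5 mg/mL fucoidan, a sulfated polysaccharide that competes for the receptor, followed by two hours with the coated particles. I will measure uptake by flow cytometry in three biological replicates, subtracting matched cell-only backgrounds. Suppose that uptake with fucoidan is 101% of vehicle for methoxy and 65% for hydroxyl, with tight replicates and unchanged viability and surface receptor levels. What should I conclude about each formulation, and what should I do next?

The tempting reading is that albumin sends the hydroxyl particles to scavenger receptor A1 while the methoxy particles go elsewhere. Tight replicates make noise unlikely, and unchanged viability and surface receptor levels argue against toxicity or receptor loss. Brightness differences should cancel, since each formulation is compared with its own vehicle.

The harder question is what else fucoidan does. At 2.5 mg/mL it is a concentrated polyanion that can occupy other scavenger receptors and, if left in the medium, might disturb a loosely held albumin coat. Either could produce the 35% fall without involving A1.

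Fucoidan is also known to stimulate macrophages, so binding need not be a silent blockade. Your cells have two and a half hours from first exposure, ample time for signalling to alter membrane ruffling and bulk uptake without changing viability or receptor abundance. That matters especially for the apparently clean negative. If methoxy particles lost 30 points of receptor uptake and gained 30 through stimulated macropinocytosis, you would see about 100%. Such close cancellation takes some coincidence, so little A1 involvement remains the simpler explanation, but tight replicates cannot distinguish the two. The hydroxyl result does not rescue the inference, because the formulations may use those routes in different proportions.

Then there is the albumin itself. Every particle was coated, so nothing here shows that albumin directs anything. The hydroxyl surface might be recognised without it, and the methoxy surface might shed its coat once free protein is removed.

You can confidently conclude that net uptake of the coated hydroxyl formulation is partly fucoidan-sensitive and that net methoxy uptake is unchanged. A1 is neither established for the first nor excluded for the second.

Next, keep both formulations and replace fucoidan with an A1 knockout and matched control cells, comparing albumin-coated with uncoated particles in the same serum-free assay. Credit albumin with directing a formulation to A1 only if coating increases the uptake that is lost when the receptor is removed.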